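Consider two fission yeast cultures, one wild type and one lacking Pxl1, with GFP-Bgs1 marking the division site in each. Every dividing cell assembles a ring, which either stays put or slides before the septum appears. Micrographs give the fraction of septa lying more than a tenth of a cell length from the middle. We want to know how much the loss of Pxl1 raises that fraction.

Most people would first subtract control from mutant and trust the common tag to cancel. To see what that assumes, let the untagged defect frequencies be m for the mutant and w for wild type. Let the tag lower them by a and b, respectively. Then:

Tagged difference = (m − a) − (w − b) = (m − w) − (a − b).

Cancellation requires a = b. Wild type has almost no misplaced septa to remove, so b is about zero. GFP-Bgs1 partially suppresses sliding in pxl1Δ, so a is positive. The subtraction therefore falls short by about a, however many cells are counted.

Two tagged strains cannot separate m from a. We must score both genotypes with and without the tag, using Calcofluor White and otherwise identical markers. The untagged difference is the effect we want. The tagged difference minus the untagged difference estimates the bias, b − a, and needs a confidence interval across replicates. Measure it locally, since suppression is documented for just one construct.

Without the untagged pair, a small difference shows that Pxl1 contributes, probably by more than was measured.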